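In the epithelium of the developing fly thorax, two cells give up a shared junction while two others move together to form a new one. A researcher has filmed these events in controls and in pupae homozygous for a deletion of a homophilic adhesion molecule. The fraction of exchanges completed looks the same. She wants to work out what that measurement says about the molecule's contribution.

Comparing uniform genotypes can cancel the effect being sought. Suppose, as a simple model, that completion depends on D = new-junction adhesion − old-junction adhesion, and the molecule adds a to each. Uniform loss gives D − a + a = D. Loss from only the joining pair gives D − a, which can stall exchange. Outer junctions also pull on the vertices, so surrounding cells can matter too. Therefore, make marked clones, classify quartets by which joining, separating and surrounding cells are mutant, and compare each class's failure fraction with both uniform genotypes.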